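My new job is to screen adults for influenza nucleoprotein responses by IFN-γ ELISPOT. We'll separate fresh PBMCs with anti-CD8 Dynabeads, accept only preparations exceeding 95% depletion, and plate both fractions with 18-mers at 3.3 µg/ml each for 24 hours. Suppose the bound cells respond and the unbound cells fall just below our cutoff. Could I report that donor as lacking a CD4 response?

Poor separation would be the standard objection, but the depletion criterion covers it.

I'm less comfortable reading a negative from one population under conditions that suit another. More stimulus doesn't always produce more signal, and success in neighbouring wells says nothing about where these cells respond best.

Our dose suits the bound CD8 cells, which at this level perform about as well as CD4-depleted PBMCs. CD4 counts, however, can be around 70% lower than with tenfold less peptide. The evidence is slight and the cause unknown, but a response at twice our cutoff could slip under it. I couldn't call that donor negative.

I'll keep the single separation, since it saves half the blood and leaves the CD4 cells unbound. CD8 wells will stay at 3.3 µg/ml per peptide, and CD4 wells will drop to 0.33 µg/ml. Before screening, I'll titrate both fractions in a few responders, holding DMSO constant.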